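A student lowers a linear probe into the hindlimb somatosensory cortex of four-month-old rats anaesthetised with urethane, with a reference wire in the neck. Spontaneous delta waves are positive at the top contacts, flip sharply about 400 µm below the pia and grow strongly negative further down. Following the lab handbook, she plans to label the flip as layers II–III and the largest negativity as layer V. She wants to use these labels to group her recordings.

**When would the handbook's landmarks mislead her?**

They would mislead in immature cortex. In this preparation at postnatal days 14–16, delta reverses gradually at about 750–900 µm, in layers IV–V, and is most negative in VI. Layer thickness is already close to adult, but middle-layer synaptic currents are weak and a deep generator dominates. Adult depths, whether copied or scaled down, then put the reversal too shallow.

**Does that cause operate here?**

It does not, because her rats are four months old. Their middle-layer sinks have matured and brought the reversal up to its adult position. The sharp flip near 400 µm is just what this area should show under urethane, and her distant reference gives no reason to suspect distortion.

**How should she proceed?**

She should use the handbook as planned. She can align the contacts to the pia, label the reversal as layers II–III and the largest negativity as layer V, and group the recordings accordingly. Her routine check of the electrode tracks is enough, and no separate developmental calibration is needed.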